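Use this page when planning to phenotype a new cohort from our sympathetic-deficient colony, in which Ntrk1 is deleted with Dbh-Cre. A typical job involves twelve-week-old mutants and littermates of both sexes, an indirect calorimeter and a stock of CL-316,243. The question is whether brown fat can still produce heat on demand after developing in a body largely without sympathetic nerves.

1. Rear both genotypes at 30 °C from birth. At room temperature, sympathetic loss really impairs brown fat recruitment.
2. Keep the mice awake. This matters most, because the standard pentobarbital assay can show a large deficit with normal brown fat. Much of it depends on anesthesia, by an unknown mechanism.
3. Acclimate each mouse alone for 90 minutes in a 33 °C metabolic cage so that it settles. Inject saline, followed by 1 mg/kg CL-316,243.
4. Average induced expenditure over minutes 40–180, timed from saline, and view the curves. Early windows exaggerate slow responses.
5. Fit an ANCOVA with genotype, sex and weight. Compare within sexes, since males may remain lower even when most of the gap closes.
6. Digest brown fat in 2 mg/mL type 1 collagenase. Record respiration at baseline and after 1.25 µM CL-316,243, 1 µM oligomycin and 10 µM FCCP in turn. Pair genotypes, then swap chambers to cancel chamber bias.
7. Measure depot mass and thermogenic proteins, because basal-normalized rates miss total capacity.
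8. Report an intrinsic defect only when the isolated cells also respond poorly.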